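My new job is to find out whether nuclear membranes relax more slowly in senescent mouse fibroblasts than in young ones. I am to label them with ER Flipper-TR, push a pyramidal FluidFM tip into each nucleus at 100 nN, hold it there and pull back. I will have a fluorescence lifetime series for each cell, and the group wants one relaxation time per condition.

Can I start the relaxation clock at pull-back? In HeLa, lifetime climbs further after a pyramid leaves, at the envelope, ER and contact site. That isn't established for fibroblasts, but if it happens here, my relaxation times would include a rise. So I need a pilot in both young and senescent cells.

I'll fix the hold time and retraction speed, then take 18-second images before contact, throughout the hold and straight after pull-back. I'll take later ones too, as the duration of the rise is unknown. From a two-exponential reconvolution, with the short component fixed within each image, I'll keep the long lifetime.

The key quantity is the first value after pull-back minus the last in contact, per cell and region. I'll judge it against the hold's drift and noise. Upward drift means adding cells kept indented equally long overall.

If lifetime is level or falling, I keep the pyramid. If it jumps beyond drift and noise, I won't fit that as relaxation. I'll change to a sharpened cylinder, accepting more nuclear deformation and puncture at lower force.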